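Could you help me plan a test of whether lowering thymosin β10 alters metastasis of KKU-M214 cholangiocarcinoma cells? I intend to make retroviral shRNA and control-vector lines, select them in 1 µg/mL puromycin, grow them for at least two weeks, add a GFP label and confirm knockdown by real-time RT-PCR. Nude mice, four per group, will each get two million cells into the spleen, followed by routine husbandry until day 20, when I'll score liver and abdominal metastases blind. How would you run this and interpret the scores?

Intrasplenic injection is best established for colorectal and other carcinomas that reach the liver through portal blood. It relies on cells surviving in the host, lodging in the sinusoids and forming visible deposits before the endpoint. KKU-M214 is a tumorigenic carcinoma line of biliary origin, so the liver is a suitable site, and two million cells over 20 days is reasonable. Nude mice retain NK cells, which may reduce take, but should not prevent a comparison. The route does bypass escape from a primary tumour, so it mainly tests colonisation.

The method also assumes that the lines stay different once selection stops. An integrated hairpin will usually keep working for three weeks, and expression would have to be lost in much of the population to erase a strong effect. Checking knockdown after GFP labelling and again in recovered tumours, using human-specific primers, covers this.

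Abdominal scoring assumes that deposits spread there biologically. Leakage from the spleen is a realistic alternative, since even 1% of the dose is 20,000 cells. That could produce peritoneal nodules, but would barely alter delivery to the liver.

I would go ahead as planned. Confirm that puromycin kills untransduced cells, use pooled lines with similar GFP brightness, and compare their growth in culture. Inject viable single cells slowly in about 50 µL, hold pressure on the site and record leaks. Treat the spleen identically in all mice, and monitor weight and ascites against humane endpoints. At day 20, make liver burden the main outcome, using GFP counts confirmed by histology, and record splenic tumour size and abdominal deposits separately.

Consistently higher liver scores would suggest that thymosin β10 restrains colonisation, and lower scores that it supports it, with rescue or a second hairpin needed to secure that attribution. With four mice per group, overlapping scores would be inconclusive.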